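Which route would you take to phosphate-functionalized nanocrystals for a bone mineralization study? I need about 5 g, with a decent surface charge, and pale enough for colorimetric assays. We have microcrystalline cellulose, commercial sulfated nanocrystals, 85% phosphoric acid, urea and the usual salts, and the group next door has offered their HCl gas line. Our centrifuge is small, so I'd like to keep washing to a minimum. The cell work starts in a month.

I'd bake the microcrystalline cellulose with urea and phosphate. It's already hydrolysed, and you avoid the heavy washing and low charge of phosphoric acid hydrolysis. Try 1 g this week, then scale up.

1. Wet 20 g with 24 g urea and 10 g sodium dihydrogen phosphate in water, and dry at 60 °C.
2. Bake at 150 °C under extraction for about 30 minutes, stopping before it browns.
3. Wash by settling in saline, adjust to pH 9 and dialyse, sparing your centrifuge.
4. Sonicate at 1 wt%, remove coarse material and titrate, aiming for about 1 mmol/g.

If it disperses poorly, add HCl gas treatment after baking. In that case, bake at 105 °C until the mass levels off (two to three days) and test a pinch first, since unwashed, undercured material blackens irreversibly in the gas even if it looks dry and white. Phosphorylating the commercial nanocrystals is your deadline fallback, though residual sulfate complicates interpretation. Include cell-free particle blanks, since these crystals bind calcium.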